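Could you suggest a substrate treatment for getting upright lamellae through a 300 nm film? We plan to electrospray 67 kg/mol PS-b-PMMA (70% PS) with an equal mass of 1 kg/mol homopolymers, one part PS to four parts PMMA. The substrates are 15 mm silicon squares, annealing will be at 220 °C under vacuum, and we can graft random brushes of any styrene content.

Oxidation is the usual fear at that temperature, but your vacuum takes care of it. I would think harder about choosing a surface for a mixture when the familiar recipes were calibrated on one pure ingredient.

Chain ends tend to favor a hard wall, so very short chains probably collect there and change which arrangement costs least. Half your film is such chains, mostly PMMA. Flat lamellae resting on their PS layer would shut that abundant PMMA away from the substrate, while upright ones admit both homopolymers. The neat-copolymer rule, 55–60% styrene for lamellae, would therefore steer you away from a brush that works.

In blends like yours the neat rules can give the opposite orientation: about 70% styrene lays cylinders down and stands lamellae mostly upright, even through 300 nm. Graft a 69% brush. Your total PS fraction is 0.5 × 0.70 + 0.5 × 0.20 = 0.45, which should give lamellae. Some compositions have mixed orientations, so check by GISAXS for in-plane peaks at integer multiples of the primary position, with no ring. Then image a cross-section to confirm that the lamellae reach the substrate.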